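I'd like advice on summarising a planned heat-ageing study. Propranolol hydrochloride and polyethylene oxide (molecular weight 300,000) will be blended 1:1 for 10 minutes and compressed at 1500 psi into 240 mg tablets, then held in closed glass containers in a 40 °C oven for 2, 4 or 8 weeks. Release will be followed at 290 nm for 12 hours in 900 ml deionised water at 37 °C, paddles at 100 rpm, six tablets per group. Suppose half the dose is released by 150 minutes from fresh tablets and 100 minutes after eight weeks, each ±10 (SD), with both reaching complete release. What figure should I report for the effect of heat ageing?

Polyethylene oxide takes up water, so humidity could in principle contribute, but that would need a substantial moisture supply. Closed glass in a dry oven provides very little, and this polymer absorbs little until humidity is high. The change can reasonably be assigned to ageing at 40 °C.

Both groups release completely, so the effect is on rate. With six tablets each, the standard error of the difference is about 5.8 minutes. Report that eight weeks at 40 °C shortened the time to 50% release from 150 to 100 minutes, a reduction of 50 minutes (95% confidence interval roughly 37 to 63), or about 33%.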